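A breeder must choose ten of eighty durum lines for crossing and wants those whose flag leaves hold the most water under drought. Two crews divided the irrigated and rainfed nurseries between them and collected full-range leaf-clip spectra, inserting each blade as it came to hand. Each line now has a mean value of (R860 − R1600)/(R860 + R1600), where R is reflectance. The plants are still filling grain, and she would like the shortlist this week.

A wheat flag leaf has one bulk water content but two reflectance spectra. Its lower face reflects more in the near-infrared and less near 1600 nm, and the shortlist inherits that difference.

Write N for R860 and S for R1600, so that I = (N − S)/(N + S). Turning from the upper face to the lower changes the index by approximately

b = 2(S × ΔN − N × ΔS)/(N + S)².

Since ΔN is positive and ΔS is negative, both terms raise the index. Normalization cancels only changes that scale both bands equally. The lower face therefore looks wetter, although the upper is darker in the strong water bands near 1400 and 1900 nm. Water absorbs only moderately at 1600 nm, so structure or composition probably contributes.

If a fraction p of a line's scans came from underneath, its mean shifts by p × b. A line could thus be selected because of how a crew held its leaves. The procedure follows from this.

1. Because p is unknown, rescan both faces of the same leaves in both nurseries, keeping the faces separate.
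2. Plot mean lower-minus-upper reflectance against wavelength to obtain ΔN and ΔS and predict b.
3. Test each candidate index for face, regime and their interaction, accounting for pairing. Drought can shrink ΔN, so estimate b within each regime.
4. Fit the PROSPECT leaf model to obtain equivalent water thickness, which is expected to show no detectable face bias. Rank the rainfed lines on it if it responds to regime but not face.
5. Otherwise, hold p constant by ranking on one face. Favor the upper for agreement with canopy indices, or the lower for predicting yield.
6. Before crossing, check a subset against (fresh mass − dry mass)/area. The supporting evidence is narrow and purely optical, so weighing is the direct test.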